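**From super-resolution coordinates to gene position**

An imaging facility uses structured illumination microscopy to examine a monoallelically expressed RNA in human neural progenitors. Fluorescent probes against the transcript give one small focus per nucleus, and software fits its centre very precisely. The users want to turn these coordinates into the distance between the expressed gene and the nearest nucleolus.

Transcripts originate at gene position **g** and accumulate at some offset **s**, possibly zero. With localization error **e**, the microscope records

**r** = **g** + **s** + **e**.

Better optics shrink **e** but leave **s** untouched. Therefore **r** alone locates only RNA, and **g** needs its own measurement.

Preserve the RNA signal with tyramide, denature, and probe the locus DNA in another colour. With both alleles visible, calculate d = min(|**r** − **g₁**|, |**r** − **g₂**|). If d consistently falls within a resolution-based cutoff, measure from the adjoining DNA signal. Otherwise the source remains unknown, so abandon this tag.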